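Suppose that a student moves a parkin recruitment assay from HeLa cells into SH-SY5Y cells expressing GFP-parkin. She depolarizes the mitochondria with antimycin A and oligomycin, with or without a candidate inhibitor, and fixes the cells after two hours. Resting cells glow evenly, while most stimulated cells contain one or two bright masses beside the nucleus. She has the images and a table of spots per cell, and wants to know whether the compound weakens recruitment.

Start with how protein becomes an image. Parkin that moves onto mitochondria produces patches whose summed fluorescence is approximately N × a × I, where N is their number, a their mean area and I their mean brightness.

Counting records only N. When mitochondria are scattered, extra recruitment brings more patches above threshold, so N is informative. When they are packed together, N reaches one or two and stops, and further recruitment raises a and I. A mass that loses half its parkin can still count as one. Counts can thus distinguish resting from stimulated cells while missing partial inhibition.

The remaining terms give the measurements she needs for each cell:

Total area = N × a, the sum of all punctum areas.

Relative intensity = I/C, where C is mean fluorescence in that cell's remaining cytoplasm. Both I and C rise with reporter expression, so dividing helps cancel it.

Her segmentation must retain large masses. When N is zero, area is zero and the ratio is undefined, so she should also report how often that happens. Lower area and intensity at similar N support weaker recruitment at two hours, provided the cells are healthy and mitochondrial clustering is unchanged.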